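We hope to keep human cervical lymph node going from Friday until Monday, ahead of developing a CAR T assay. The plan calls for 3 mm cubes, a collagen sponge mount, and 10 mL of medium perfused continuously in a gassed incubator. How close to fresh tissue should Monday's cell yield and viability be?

Starvation at the centre is the familiar fear, but perfused node pieces this small can last three days. The weakness lies in pumping fluid around cells that are housed in a scaffold without being firmly bound to it. Each stroke can draw some away unless their surroundings confine them.

That is probably why lymphocytes escape through sponges. Expect Monday's yield and viability both to fall below Friday's, making a good specimen look unsuitable for culture.

You can do better by dropping the sponges and setting four cubes in 300 µL of 0.5% agarose at 40 °C. Cycle 3 mL in and out at 1 mL/min. Retention improves, and viability should be near fresh values on Monday, though it tends to slip by day five. Check against pieces analysed on Friday. Keep the same mount for your later assay, because despite the gel's fine pores, small numbers of CAR T cells arrive from the medium and deplete B cells within about 48 hours.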